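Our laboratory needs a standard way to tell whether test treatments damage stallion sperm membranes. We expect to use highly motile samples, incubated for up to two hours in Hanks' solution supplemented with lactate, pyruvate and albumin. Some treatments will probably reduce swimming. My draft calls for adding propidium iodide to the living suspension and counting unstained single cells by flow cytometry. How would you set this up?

Build the procedure around a comparison of viability with total motility in the same untreated sample. Viability should be at least as high, yet your draft assay reads roughly 20–30 percentage points lower for highly motile stallion sperm in this medium. The calcium ionophore A23187, which slows them, can even appear to improve survival.

If your control shows a clear deficit, prepare every group as follows.

1. Add 1 µL of LIVE/DEAD fixable red dye to one million sperm in 1 mL of Dulbecco's phosphate-buffered saline with calcium and magnesium. Leave for 30 minutes at room temperature in darkness.
2. Fix in 2% paraformaldehyde, then wash in calcium- and magnesium-free saline containing 2 mg/mL bovine serum albumin.
3. Give the cells 10 minutes in 200 µL of 1% Triton X, and wash again.
4. Disperse in Accumax dissociation solution and acquire, scoring dim sperm as intact.

Expect the gap to narrow to a few points or less. If it persists, inspect the staining, cytometer settings and motility count. Once the control agrees, adopt this preparation as your standard.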